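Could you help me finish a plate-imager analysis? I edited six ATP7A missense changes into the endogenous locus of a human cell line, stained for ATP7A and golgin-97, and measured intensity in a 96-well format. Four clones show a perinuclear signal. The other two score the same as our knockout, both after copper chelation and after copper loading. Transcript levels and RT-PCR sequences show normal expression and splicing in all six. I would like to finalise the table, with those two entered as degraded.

Enter those two as unresolved until you have a Western blot. Your imager detects endogenous ATP7A mainly because the protein is packed into the trans-Golgi network. Spread through the cell, a normal amount can score like a knockout, and automated measurement does not remove that limit. Check your copper-loaded parental wells, where wild-type staining should also fade. With normal RNA, failed Golgi localisation is the first thing to suspect.

1. Make whole-cell lysates of both clones, the parental line and the knockout.
2. Run equal amounts of protein on one blot, with a loading control. Identify ATP7A as the band missing from the knockout.
3. If a clone has a normal band, enter it as present but not concentrated in the Golgi.
4. If its band is weak or absent, suspect instability and compare cultures grown at 30 °C and 37 °C. More protein at 30 °C supports a folding defect.

The expectation of dispersal rests on few cell lines, so let the blot decide. Naming the protein's actual location would require fractionation or surface labelling.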